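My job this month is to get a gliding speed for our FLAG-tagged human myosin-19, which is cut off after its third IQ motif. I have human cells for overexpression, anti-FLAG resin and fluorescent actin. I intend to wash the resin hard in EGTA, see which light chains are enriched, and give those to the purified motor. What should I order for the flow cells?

I need calmodulin regardless of the resin's answer. Hard washing in EGTA enriches RLC12B and not calmodulin with this construct, yet calmodulin roughly triples its speed in EGTA. RLC12B alone would buy me smooth, slow movement, and adding both in excess is slower than calmodulin alone.

So I'll split the lysate between 1 mM EGTA and 1 mM calcium, match each with a no-IQ control, and keep whatever either enriches. After coexpressing both chains, I'll fill my flow cells with EGTA buffer plus 4 µM calmodulin and leave extra RLC12B out.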